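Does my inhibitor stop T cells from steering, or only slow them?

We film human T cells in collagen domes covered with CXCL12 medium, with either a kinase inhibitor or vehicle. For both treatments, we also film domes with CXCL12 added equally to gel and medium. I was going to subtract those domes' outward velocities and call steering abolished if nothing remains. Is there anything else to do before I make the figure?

Best answer: Yes, because a zero remainder would not prove that steering is gone. Some CXCL12 may stick to the collagen, leaving more free chemokine outside even after equal dosing. Your reference could then contain chemotaxis itself, and removing it would take proportionally more from an already weakened response.

Give both drug and vehicle four arrangements: CXCL12 in medium alone, gel alone, both, or neither. With a common time window and frame rate, compute outward velocity as v = mean[r(t+Δt) − r(t)]/Δt, where r is distance from the dome center.

Steering is assessed by v(medium alone) − v(neither), provided v(neither) is about zero. Gel-alone domes should show inward travel, though not necessarily an equal amount. The equally dosed domes supply chemokinesis, which is speed(both) − speed(neither). Compare treatments within donors, and include v divided by speed, since slowing alone also lowers v.

Show v(both) in its own panel. This concern rests on scant neutrophil evidence, and binding is only a proposed explanation. If your equally dosed domes have no drift, your original subtraction is fine.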